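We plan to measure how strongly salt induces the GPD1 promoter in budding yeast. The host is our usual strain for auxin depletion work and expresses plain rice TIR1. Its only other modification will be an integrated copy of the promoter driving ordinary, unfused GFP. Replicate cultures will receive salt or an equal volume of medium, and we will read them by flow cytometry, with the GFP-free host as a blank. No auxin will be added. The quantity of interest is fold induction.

The analysis will be a standard reporter comparison. The receptor in this host would matter if the measured protein carried an auxin degron. Plain TIR1 lowers C-terminally degron-tagged GFP by about 30% even without auxin, and in that setting it is worth comparing it with the Skp1-TIR1 fusion, which preserves the baseline but depletes more slowly.

Here the GFP is unfused, and nothing else in the strain has been tagged. The receptor has no degron to recognise on the reporter, so there is no such loss to correct and no depletion speed to weigh.

We will apply the same single-cell gate to every sample and take the median fluorescence of each culture. From each median we will subtract that of the GFP-free host given the same treatment. Fold induction will be the corrected salt value divided by the corrected control value, calculated for each replicate pair and reported with its spread. We will keep the existing host and proceed without extra receptor strains or any baseline adjustment.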